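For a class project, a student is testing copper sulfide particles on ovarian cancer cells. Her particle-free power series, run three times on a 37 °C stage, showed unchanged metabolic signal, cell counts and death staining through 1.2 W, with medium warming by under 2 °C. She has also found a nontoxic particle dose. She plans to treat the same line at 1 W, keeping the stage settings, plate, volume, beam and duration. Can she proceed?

The laser power that cells tolerate depends on their starting temperature.

Question 1: When does an established power need retesting from a tenth of its value?

Answer: It does when work moves from room temperature to 37 °C, which can reduce tolerance severalfold despite little bulk warming.

Question 2: Does that apply here?

Answer: No. She already measured survival at 37 °C under her final conditions.

Question 3: What should she do next?

Answer: She should proceed at 1 W with the usual untreated, laser-only, particle-only and combined wells.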